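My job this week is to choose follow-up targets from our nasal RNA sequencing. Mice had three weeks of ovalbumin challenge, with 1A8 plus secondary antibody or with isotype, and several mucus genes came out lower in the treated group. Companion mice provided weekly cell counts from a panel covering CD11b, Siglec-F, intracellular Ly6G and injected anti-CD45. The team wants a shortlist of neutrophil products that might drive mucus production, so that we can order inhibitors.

Before choosing products, I need to know which cells we removed. This treatment can deplete nasal Siglec-F+ neutrophils more steadily than Siglec-F− ones. Since Siglec-F+ cells appear more activated and release extracellular traps more readily, their selective loss would affect my shortlist. An overall neutrophil count cannot show that.

I will take live, single, extravascular CD11b+ Ly6G+ leukocytes from the companion files and separate them on Siglec-F, using a fluorescence-minus-one control. Requiring Ly6G keeps the abundant eosinophils out. Week by week, I will tabulate each population's frequency, absolute number and percent depletion, which is 100 × (1 − treated mean number / matching isotype mean number), with confidence limits.

If only the Siglec-F+ population stayed low before sequencing, traps become a reasonable candidate. That would still not prove those cells solely responsible, because 1A8 binds both populations. If both fell, I will keep the shortlist broad.

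The uneven response rests on little evidence, has not appeared consistently across labs and may not apply in allergy. I will check our numbers before ordering anything.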